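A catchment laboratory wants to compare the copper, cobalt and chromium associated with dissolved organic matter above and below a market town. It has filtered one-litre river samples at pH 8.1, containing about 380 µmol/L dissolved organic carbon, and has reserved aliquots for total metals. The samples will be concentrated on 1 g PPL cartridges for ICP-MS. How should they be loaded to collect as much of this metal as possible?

Most analysts would first load the water unchanged, since acid dissociates metal complexes. At pH 8, however, most organic ligands are charged and pass through the cartridge, taking their metals along. Protonating them at pH 2 roughly quadruples carbon retention, which outweighs the dissociation:

Metal yield ratio = carbon yield ratio × fold change in extract metal/carbon.

Copper per carbon roughly halves, so copper yield doubles. Expect about four times the cobalt and tens of times the chromium.

Therefore, bring each filtrate to a measured pH of 2 with trace-metal-grade HCl. Condition the cartridge with methanol and then 0.01 M HCl, and load slowly. Rinse with two cartridge volumes of 0.01 M HCl, dry under nitrogen and elute with at least 5 mL methanol. Evaporate a known fraction and redissolve it in 1 M nitric acid for analysis.

These factors rest on few waters, so check blank-corrected replicates at both pH values. Report metal extractable by PPL at pH 2, since native complexes may have changed. The copper advantage disappears by mid-estuarine salinity.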